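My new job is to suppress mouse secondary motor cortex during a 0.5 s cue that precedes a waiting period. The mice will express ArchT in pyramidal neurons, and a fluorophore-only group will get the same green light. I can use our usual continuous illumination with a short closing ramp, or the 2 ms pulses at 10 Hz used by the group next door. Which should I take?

Steady light raises the question of warming, but the fluorophore-only group will reveal any behavioral effect of that.

With two periods back to back, I do think of effects that overstay and get assigned to the wrong one. When ChrimsonR excites GABAergic neurons, fast trains can keep cortex quiet after the light stops. The mechanism is unknown, but the remedy is the lowest rate that silences fully, about 10 Hz there and 20 Hz in the superior colliculus.

That problem arises from driving inhibitory neurons, though, and I won't be driving any. ArchT is a pump that hyperpolarizes the pyramidal cells directly while it is lit. The neighbors' pulses would run it for only 2% of the cue and leave the cells free to fire in between. I'll use continuous light across the cue, with the usual ramp.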